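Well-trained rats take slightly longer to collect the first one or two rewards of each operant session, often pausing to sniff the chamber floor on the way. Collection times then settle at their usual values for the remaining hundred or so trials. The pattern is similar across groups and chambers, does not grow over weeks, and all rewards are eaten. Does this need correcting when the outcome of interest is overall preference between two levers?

No correction is needed. Rats commonly investigate a chamber for a short while after being placed in it, even when well trained, and the floor carries odors from cleaning and previous occupants. The effect is brief, stable and shared across groups, and it concerns collection speed rather than which lever is chosen. Even if both opening choices were affected, two trials in a hundred could shift overall preference by only about two percentage points.

For the analysis, a simple approach is enough:

1. Calculate preference from all completed free-choice trials, including the opening ones, which avoids introducing an exclusion rule after seeing the data.
2. If collection latency is reported, use each rat's session median, which is barely affected by one or two slow values.
3. If a reviewer asks, recalculate preference without the first five trials for every animal and present that as a sensitivity check.

Keep handling, cleaning and session settings as they are, because changing the routine for trained animals is likely to disturb behavior more than the sniffing does. In a future study where early latencies matter, a settling period of two or three minutes before the levers extend, or a few forced-choice trials balanced across levers, would absorb most of the exploration. The present experiment can continue unchanged.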